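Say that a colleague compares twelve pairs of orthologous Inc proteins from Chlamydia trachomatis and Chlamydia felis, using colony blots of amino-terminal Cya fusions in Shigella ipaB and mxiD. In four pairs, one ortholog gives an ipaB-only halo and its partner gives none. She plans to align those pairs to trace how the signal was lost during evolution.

She has not yet shown any loss. More often than not, an Inc fusion like these with no halo is secreted in liquid culture, so her alignments could be comparing two working signals.

She should assay every halo-negative fusion in broth in both strains, blotting pellets and concentrated supernatants for Cya, with CRP as the lysis control and IpaD as the secretion control. Clear ipaB-specific release relative to expression counts, whereas a trace of a very plentiful fusion does not. She should then analyze only the pairs that still differ.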